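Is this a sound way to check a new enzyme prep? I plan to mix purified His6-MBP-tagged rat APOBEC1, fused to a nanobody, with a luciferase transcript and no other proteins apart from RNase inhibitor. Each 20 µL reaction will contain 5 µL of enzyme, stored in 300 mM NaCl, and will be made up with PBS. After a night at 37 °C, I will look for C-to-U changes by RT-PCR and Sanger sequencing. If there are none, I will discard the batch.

PBS is the customary choice, but it could make you discard good protein. Without cofactors, purified rat APOBEC1 fusions can lose all Sanger-detectable editing at just 75 mM NaCl, or at 25 °C. Weaker RNA binding may explain the salt effect, but that is unproven.

Keep 37 °C, and incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours in 20 mM Tris pH 7.5, 20 mM total NaCl, 5 mM DTT and 2 U/µL RNase inhibitor. Your stock alone contributes 300 × 5/20 = 75 mM, so exchange its buffer just before use, or concentrate it and add less. Such reactions can convert about a quarter of the C at edited sites.

The evidence covers one construct on one RNA, and results differ between labs. Run duplicates at 20, 75 and 150 mM NaCl at 37 °C, plus 20 mM at 25 °C and a no-enzyme control. Don't treat a cold, salty sample as a guaranteed blank.

Keep the batch if any condition gives editing above the control. If none does, troubleshoot the protein, RNA and primers before discarding it.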